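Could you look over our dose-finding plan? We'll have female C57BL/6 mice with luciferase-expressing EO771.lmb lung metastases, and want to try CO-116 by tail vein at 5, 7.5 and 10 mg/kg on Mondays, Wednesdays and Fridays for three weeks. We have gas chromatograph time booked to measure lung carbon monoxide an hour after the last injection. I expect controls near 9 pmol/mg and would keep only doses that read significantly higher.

Drop that requirement, because CO-116 can slow these metastases while treated and control lungs read alike at one hour. The mice's own CO probably hides the small addition. Your best bet is to select on growth and tolerability. Give each dose a matched CO-depleted control, use about six mice per group, monitor weight and image weekly. Compare slopes of log bioluminescence, accounting for repeated measurements. Decide now to advance the lowest tolerated dose with meaningful slowing and a 95% interval for the slope difference below zero, even if its lungs read 9 pmol/mg too.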